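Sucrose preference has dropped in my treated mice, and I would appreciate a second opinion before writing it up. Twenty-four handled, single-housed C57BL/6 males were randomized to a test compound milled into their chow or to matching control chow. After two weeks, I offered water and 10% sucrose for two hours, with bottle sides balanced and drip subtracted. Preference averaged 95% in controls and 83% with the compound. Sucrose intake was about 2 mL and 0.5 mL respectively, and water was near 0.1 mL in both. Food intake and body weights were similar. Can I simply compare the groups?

Yes, the ordinary comparison is appropriate. Preference can mislead when mice receive an unfamiliar intraperitoneal injection just before a short test, because even saline can increase water drinking and pull the ratio down with sucrose intake unchanged. That situation calls for daily vehicle injections until water settles. Your compound arrives in the food, so there is no injection response to remove and no reason to add those sessions.

Calculate 100 × sucrose / (sucrose + water) for each mouse from the corrected volumes. Compare the randomized groups with the mouse as the experimental unit, and report the difference with a confidence interval. Welch's test is reasonable if the distributions allow it, while a permutation test is useful if values crowd against the ceiling. Show both fluid volumes beside the percentages.

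Your volumes support the usual reading, since treated animals took much less sucrose and the same amount of water. If the analysis bears out the averages, report that the compound reduced sucrose intake and preference. This is consistent with reduced reward, although the test alone cannot exclude altered taste.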